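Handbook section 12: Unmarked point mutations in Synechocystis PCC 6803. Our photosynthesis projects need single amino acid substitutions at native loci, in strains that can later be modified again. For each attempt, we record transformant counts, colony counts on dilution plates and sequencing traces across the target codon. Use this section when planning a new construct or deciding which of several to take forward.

These counts and traces arise from Cas9 acting on roughly twenty chromosomes per cell. Leak reduces transformant numbers, while insufficient induced cutting leaves wild-type copies. Simply minimizing expression therefore fails.

1. Assemble Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. This combines strength with tightness, which matters most. PconII designs edit poorly, and riboswitch C leaks despite being weak.
2. Add the guide and a donor with roughly 350 bp arms. The edit must disrupt the target to prevent recutting.
3. Include PnrsB driving LVA-tagged MazF, because RSF1010 plasmids persist unselected. The tag limits premature toxicity.
4. Select without inducer, comparing against a control lacking Cas9 expression to reveal leak.
5. Suspend three fresh colonies separately to OD730 0.2. Plate fivefold dilutions with and without 0.25 mM theophylline to measure survival.
6. Genotype green colonies after 10–14 days. Restreak mixed ones on inducer to finish segregation.
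7. Rank constructs by fraction surviving multiplied by fraction of survivors edited. Evidence covers few loci, so check each new target.
8. Cure on nickel and verify plasmid loss, expecting it in roughly half the colonies.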